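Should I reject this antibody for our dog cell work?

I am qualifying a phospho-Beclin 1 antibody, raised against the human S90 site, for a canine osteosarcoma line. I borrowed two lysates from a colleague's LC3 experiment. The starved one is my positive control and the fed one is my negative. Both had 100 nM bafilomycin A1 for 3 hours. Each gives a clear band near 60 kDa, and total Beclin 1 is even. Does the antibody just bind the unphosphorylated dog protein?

Best answer: Keep the antibody for now, because your negative control may really be phosphorylated. In human cells, that bafilomycin exposure can produce a visible S90 band without starvation. Inhibiting the vacuolar ATPase can generate reactive oxygen species, and the site responds to stresses other than nutrient loss. The evidence is limited and may not carry over to dogs, so test it in your line.

1. Make four fresh lysates from fed and starved cells, each with and without bafilomycin. The fed sample without drug is your proper low-signal control. If your cells behave like human ones, the other three will be higher, though not necessarily equal or additive.

2. Divide each phospho signal by total Beclin 1 to get P. Judge the antibody's ability to detect starvation from P(starved)/P(fed) in the drug-free pair. This is the comparison your decision most depends on.

3. Work out P(fed with drug)/P(fed) separately. A value well above one would explain your borrowed control.

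4. Pretreat extra fed dishes with 5 mM N-acetylcysteine for 1 hour, then incubate with or without bafilomycin. Loss of the induced band supports an oxidative cause. Keep these out of the main comparison, since antioxidants can alter autophagy themselves.

5. If specificity is still doubtful, express wild-type Beclin 1 and the alanine mutant of the site, equivalent to human S90A. A specific antibody should detect the stimulated wild-type protein and miss the mutant.

6. If you want to keep sharing lysates and the drug effect rivals starvation, look for a shorter exposure that accumulates LC3-II with little phosphorylation.

Your colleague can still estimate flux as loading-normalized LC3-II with drug minus that without, in each medium. Extra S90 phosphorylation could inflate basal flux, although that is unproven, so p62 loss in untreated lanes is a useful cross-check.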